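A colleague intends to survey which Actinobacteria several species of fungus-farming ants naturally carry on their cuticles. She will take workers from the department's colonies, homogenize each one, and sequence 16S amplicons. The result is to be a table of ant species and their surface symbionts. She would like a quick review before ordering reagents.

The sampling needs to change, because this table could count both captive-only and gut bacteria as natural surface symbionts. Captive Panamanian fungus farmers can carry cuticular Actinobacteria unseen on wild workers. Nearly identical *Pseudonocardia* also occupy the gut in some species and the chest plates in others, and homogenizing erases that distinction. The same precautions are sensible for ants from elsewhere. She should preserve newly emerged workers and foragers in the field, sequence dissected plates and guts separately with blanks and without culturing, and build her table from the plate results.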